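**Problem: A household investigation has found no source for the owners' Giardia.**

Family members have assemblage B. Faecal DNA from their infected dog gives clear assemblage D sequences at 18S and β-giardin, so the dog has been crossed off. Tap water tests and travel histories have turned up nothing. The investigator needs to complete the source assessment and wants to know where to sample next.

**Possible cause:** The dog was excluded too early. When D and B occur together, both PCRs may copy mainly D and produce matching traces with no sign of a second template.

**Remedy:**

1. Restore the dog to the candidate list with the status "undetermined".
2. Amplify and sequence glutamate dehydrogenase from its extract, and consider adding a B-specific PCR. Include controls containing a little B DNA in excess D, because primer preferences vary and are not well characterised.
3. If B appears, repeat from a fresh extraction with blanks. Once it is confirmed, record a probable D and B co-infection. The two earlier D results do not cancel it.
4. If an assay finds B in the controls, works on the dog's sample and shows no B there, record "B not detected" and give other sources priority.
5. If the added assays fail, leave the dog on the list and collect another stool.

**Limit:** Finding B in both dog and owners does not establish who infected whom. They may have shared an exposure or acquired it independently.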